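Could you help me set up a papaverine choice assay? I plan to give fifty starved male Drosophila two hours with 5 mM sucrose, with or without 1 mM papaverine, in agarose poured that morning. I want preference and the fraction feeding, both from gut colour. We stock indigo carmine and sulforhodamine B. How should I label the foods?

One label must spend hours with your test compound, and anything that interferes with a label can make a real event seem absent. Cell biologists meet this when a calcium chelator keeps the marker galectin-8 from reaching torn membranes, which then look intact.

Your equivalent is indigo carmine, which papaverine gradually makes less visible, though the reason is unknown. Pair them and papaverine eaters can look unfed, while mixed feeders look purely red. You would overstate avoidance and undercount feeders.

Put sulforhodamine B (0.5 mg/mL) in the papaverine food and indigo carmine (0.25 mg/mL) in the plain sucrose on every test plate. Alternate positions, but skip the customary dye swap. Measure dye preference on separate plates of red against blue sucrose.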